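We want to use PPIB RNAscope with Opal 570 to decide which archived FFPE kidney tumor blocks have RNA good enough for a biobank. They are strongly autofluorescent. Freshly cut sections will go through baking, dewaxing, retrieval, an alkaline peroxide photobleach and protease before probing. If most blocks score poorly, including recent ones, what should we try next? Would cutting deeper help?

Best answer: Your specimen takes a chemical beating before the measurement begins, presumably so that the labels won't have to. Fear of losing a label is often overstated, because detection needs only enough of it to remain. Protein chemists expect ubiquitin's link to cysteine to perish during boiling and digestion, yet with abundant material and no reducing agent, they can still identify it by mass spectrometry.

Your labels are the probes and their amplification trees, which tolerate this bleach well enough to yield countable spots, although the evidence is slim. Exposing the tissue before hybridization impairs staining, probably because alkali cleaves RNA. You could be rejecting blocks for damage done on the slide, and deeper sections would suffer equally.

Postpone the bleach until AMP1, AMP2 and AMP3 are finished, but do it before the first HRP reagent and fluorophore. Rinse in PBS, then lay the slides in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS on a white lightbox for 30 minutes. Wash well with sterile deionized water and wash buffer. Before grading any blocks, check that PPIB counts match those in readable areas of unbleached neighbors.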